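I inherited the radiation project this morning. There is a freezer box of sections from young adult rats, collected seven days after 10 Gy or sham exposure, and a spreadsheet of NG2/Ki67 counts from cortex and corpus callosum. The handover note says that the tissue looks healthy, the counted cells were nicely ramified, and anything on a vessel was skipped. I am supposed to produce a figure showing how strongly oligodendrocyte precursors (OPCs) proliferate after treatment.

I should stain the spare sections for Iba1 alongside NG2 and Ki67, and remove Iba1+ cells before calling anything an OPC. Nothing in the handover note settles identity. Microglia can be NG2+ while dividing in healthy-looking tissue, and most keep their processes. Skipping vessels only dealt with pericytes.

Could the error cancel between groups? I cannot assume so. At this age, dose and interval, I should expect around eight times as many dividing microglia, even if their total number falls. OPCs probably respond too, but the spreadsheet may overstate by how much.

First, I will run the triple stain on irradiated sections and age-matched shams together. CD68 will not do, since many microglia show no detectable signal.

Next, I will take confocal stacks about 0.5 µm apart and inspect every Ki67+ nucleus. The marker has to surround that nucleus, because an NG2+ process can simply be lying against a microglial cell.

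Then I will sort the cells. Anything Iba1+ goes under microglia or macrophages, whatever its NG2 signal. Nonvascular NG2+/Iba1− cells go under presumptive OPCs. To check that label, I will stain extra sections for NG2, Iba1 and PDGFRα, expecting PDGFRα in almost all NG2+/Iba1− cells.

I have no dependable contamination figure to borrow, so I need my own c, the share of NG2+/Ki67+ cells that are Iba1+, for each group and region. Multiplying the pooled fold change by (1 − c_treated)/(1 − c_sham) corrects it. Cortex may shift more, since dividing OPCs are sparser in gray matter.

Finally, I will plot both dividing populations per cubic millimeter by region, stating age and time point, and claim nothing about population growth or new oligodendrocytes. If the sections no longer stain, my legend must say that these are proliferating NG2+ cells, which may include OPCs and microglia.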